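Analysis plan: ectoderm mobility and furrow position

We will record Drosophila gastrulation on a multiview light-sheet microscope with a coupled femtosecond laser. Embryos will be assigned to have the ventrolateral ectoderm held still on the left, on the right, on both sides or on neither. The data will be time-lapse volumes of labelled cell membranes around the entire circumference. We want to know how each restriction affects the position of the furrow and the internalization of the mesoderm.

The usual approach would be to aim into the apical cytoplasm, confirm that the cells stay put for a few minutes, and analyse embryos by assigned group. However, cauterizing 2–5 μm below the tissue surface produces a restraint that later lets go. A brief check misses this, because the ectoderm only begins its roughly 35 μm shift about six minutes after ventral cells lose 20% of their apical area. Released embryos would be counted as constrained. We will therefore proceed as follows.

1. We will focus every exposure on the boundary between epithelium and vitelline membrane. This choice matters most, because it gives attachment that persists through invagination.
2. Starting settings will be 1,030 nm, 50 MHz and 40 ms, with about 200 mW at the filled back aperture of a 1.1 NA water objective. We will recalibrate if our optics differ.
3. Rows will run parallel to the anterior–posterior axis, taking about 12–20 seconds per 150 μm. We will adjust focus along the curve to stay on the boundary.
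4. Imaging will span the full invagination period, and we will extract a kymograph across each row.
5. We will score resumed ventral movement as release, separately for left and right. Losing just one side can allow late invagination.
6. Each row will be treated as stationary only up to its observed release, when analysis of that embryo will end.
7. If unwanted releases occur, we will correct focal depth before other settings.

With attachment confirmed, we expect a single row to draw the furrow toward its side, and paired rows to block internalization while allowing apical constriction.

No measured curve links depth to holding time, and tissue under tension can tear from a cauterized site. Correct aim will therefore exempt no embryo from verification.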